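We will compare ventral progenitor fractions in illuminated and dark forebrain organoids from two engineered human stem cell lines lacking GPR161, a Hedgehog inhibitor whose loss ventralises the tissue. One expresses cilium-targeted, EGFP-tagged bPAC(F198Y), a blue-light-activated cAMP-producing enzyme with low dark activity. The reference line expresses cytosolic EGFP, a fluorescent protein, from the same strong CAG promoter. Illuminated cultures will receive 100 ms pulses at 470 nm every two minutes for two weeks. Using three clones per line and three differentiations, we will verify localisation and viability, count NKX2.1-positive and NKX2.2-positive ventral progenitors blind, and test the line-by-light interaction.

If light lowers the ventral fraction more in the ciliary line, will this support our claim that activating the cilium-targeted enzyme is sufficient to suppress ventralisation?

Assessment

The claim is that activating this enzyme suffices to suppress ventralisation, so I am asking whether anything else could produce a larger light effect in the ciliary line. The proposed mechanism is coherent, since cAMP activates protein kinase A, which favours GLI repressor formation and opposes Hedgehog signalling.

Could blue light do it alone? A 100 ms pulse every two minutes gives 72 seconds of exposure daily, or about seventeen minutes over two weeks. Any resulting heating or medium photochemistry also affects the illuminated reference line, whose EGFP absorbs at that wavelength. The interaction accounts for those shared effects, and the viability checks address toxicity. Poor penetration into the organoids would tend to weaken a real effect.

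What about dark activity, or a bulky protein disturbing the cilium? Either could shift the baseline, but both are present in the same line's dark cultures. The low-activity variant also makes it less likely that ventralisation is already suppressed before illumination. Could one peculiar clone mislead me? Three clones per line across three differentiations, counted blind, give reasonable protection against that.

Might cAMP escape the cilium, or might strong CAG expression leave some enzyme in the cytoplasm? Both are plausible. A cilium is thousands of times smaller than the cell body, so even faint cytoplasmic enzyme could contribute appreciably. Does that undermine the stated claim? I do not think so. It would matter if they claimed that cAMP acts only within the cilium, or that ciliary production outperforms cytosolic production, and those claims would require a cytosolic bPAC comparison. Their statement concerns what happens when this targeted enzyme is switched on, and that remains true wherever its product subsequently acts.

Yes, I am fairly confident that a greater light-induced fall in the ciliary line, with localisation and viability verified, would support the claim as worded in these GPR161-deficient organoids. The comparison fits the question, and the experiment should go ahead as planned.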